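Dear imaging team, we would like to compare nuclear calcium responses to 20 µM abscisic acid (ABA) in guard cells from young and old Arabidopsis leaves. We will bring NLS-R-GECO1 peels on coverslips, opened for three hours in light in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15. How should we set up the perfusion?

Thank you for the details. Whatever flows before the stimulus will be your sole yardstick, and a yardstick condition that acts like the stimulus disguises its effect. Bacterial growth assays have a similar weakness: early induction can inexplicably inhibit empty-vector controls, masking inhibition by the protein being tested.

For you, the risk lies in perfusing with the solution the peels arrive in. Its background peaks would mingle with those from ABA and depress normalized amplitudes, perhaps obscuring a real age difference.

Although 20 µM CaCl₂ sounds negligible beside 50 mM KCl, it keeps these nuclei fluctuating. Please open the stomata as planned, but bring a second bottle made without CaCl₂, with no chelator. We will switch each peel to it just before imaging, collect five minutes of baseline at ten-second intervals, and follow ABA for 45 minutes. Make up both ABA and vehicle from that second bottle, so that calcium doesn't return with the treatment.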